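Frozen shrimp digestive gland releases its nuclei simply by thawing in buffer. The customary detergent can then ruin them, probably by attacking nuclei that are already exposed. The poor yield resembles incomplete release, which invites harsher treatment. In general, too much treatment can look just like too little.

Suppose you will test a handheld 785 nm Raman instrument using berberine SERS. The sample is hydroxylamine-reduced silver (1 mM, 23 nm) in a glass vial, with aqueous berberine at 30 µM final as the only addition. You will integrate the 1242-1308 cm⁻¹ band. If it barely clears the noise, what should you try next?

Notice that the preparation starts at a strong setting, with nothing milder for comparison. When output rises and then falls with treatment, one poor result cannot tell you which side you are on.

| Role | Nuclei | SERS |
|---|---|---|
| Treatment | Detergent | Berberine, which aggregates the silver |
| Wanted product | Intact nuclei | Strongly enhancing clusters |
| Possible harm from excess | Damage to exposed nuclei | Charge reversal, restabilising particles |
| Tempting response | More lysis | More analyte |

At 30 µM the signal will be low, and a sound instrument might be rejected. Unlike the detergent, however, berberine cannot be omitted, and even 0.1 µM gives no detectable spectrum.

Learn the position of the peak as a fact about this colloid: it lies near 1 µM, with a plateau several times lower at 10-100 µM. Retest by adding 0.1 mL of 20 µM stock to 1.9 mL of fresh colloid and reading immediately. Don't rely on calculated monolayer coverage or on merely seeing aggregation. Record extinction at both doses, and favour the stronger band near 700 nm.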